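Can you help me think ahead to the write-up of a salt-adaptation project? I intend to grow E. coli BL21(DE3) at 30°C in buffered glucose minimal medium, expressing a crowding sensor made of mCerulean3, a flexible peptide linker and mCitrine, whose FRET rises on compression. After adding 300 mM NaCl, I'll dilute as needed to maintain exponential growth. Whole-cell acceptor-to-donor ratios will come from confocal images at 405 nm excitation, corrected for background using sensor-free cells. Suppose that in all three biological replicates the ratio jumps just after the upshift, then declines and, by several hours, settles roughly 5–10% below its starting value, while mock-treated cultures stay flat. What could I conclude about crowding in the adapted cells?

A lower ratio could reflect either a more expanded sensor or fewer functional donor–acceptor pairs. Linker cleavage would produce the latter. If transfer accounts for roughly a third to a half of the ratio, a 5–10% fall requires an extra 10–30% of sensors to be cut. Against dilution at an assumed two-hour doubling time, that means sustained cleavage of roughly 4–15% per hour, specifically in salt. This is unlikely in adapted, growing BL21, which lacks Lon and OmpT, particularly as processive proteases tend to destroy substrates rather than release fluorescent halves. A fluorescent gel would readily reveal that much cleavage.

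Slower growth also allows more donor to mature. However, acceptors lacking a mature donor are only weakly excited at 405 nm. If they supply roughly 5% of the signal, even halving their share lowers the ratio by only 2–3%, while improved acceptor maturation opposes the fall.

The timing fits a physiological response: water leaves within seconds, osmolytes restore volume over minutes to an hour, and growth renews the cytoplasm over several hours.

The supported conclusion is that effective crowding, as experienced by this sensor, rises on upshift and then settles below its original level. The 5–10% describes the ratio and is not a percentage change in crowding. Nor does it establish a lower total macromolecule concentration, since size and spatial organization also affect compression.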